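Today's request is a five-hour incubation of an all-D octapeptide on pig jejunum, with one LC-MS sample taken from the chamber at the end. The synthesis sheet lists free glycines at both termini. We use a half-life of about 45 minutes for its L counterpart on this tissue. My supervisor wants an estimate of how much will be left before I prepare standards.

My first instinct is to assume nearly complete survival. But glycine has no D form, and mucosal peptidases can remove it even beside D-residues. I will provisionally just double the L half-life to 90 minutes. Survival is then 2^(−300/90), about 10%, so my standards should reach 1% of the dose. I will monitor trimming at either end and at both, since the leading fragment may change. Evidence for doubling is limited and labs disagree, so I will check with several samples during the first three hours.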